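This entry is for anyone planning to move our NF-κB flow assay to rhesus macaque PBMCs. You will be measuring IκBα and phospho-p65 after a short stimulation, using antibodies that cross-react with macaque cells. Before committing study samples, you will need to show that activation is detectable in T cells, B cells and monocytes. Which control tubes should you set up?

1. Start with 50 nM PMA alone for T and B cells. In cultured PBMCs from healthy humans, it activates essentially all of them.
2. Give monocytes a separate tube of 100 ng/mL ultrapure LPS. In those human cultures they respond strongly to LPS, but not robustly to PMA.
3. Pilot one animal for 30 minutes at 37°C, including vehicle and PMA plus ionomycin, because the pattern is unproven in macaques.
4. Compare each lineage with its vehicle control. Adopt the pair once PMA shifts essentially all T and B cells and LPS shifts monocytes.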